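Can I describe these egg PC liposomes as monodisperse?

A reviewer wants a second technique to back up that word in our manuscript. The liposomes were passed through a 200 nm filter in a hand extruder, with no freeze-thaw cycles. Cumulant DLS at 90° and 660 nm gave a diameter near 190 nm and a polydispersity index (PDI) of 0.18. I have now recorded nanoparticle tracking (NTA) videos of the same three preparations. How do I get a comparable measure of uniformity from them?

Be prepared to drop the word, because 0.18 is already above the usual cutoff of 0.1.

One respectable-looking calculation might appear to rescue it. You could reweight NTA to mimic DLS using the thin-shell Rayleigh-Gans-Debye expression d⁴[sin(qd/2)/(qd/2)]², for diameter d and scattering vector q. However, expect the resulting relative variance to be only around 60% of the PDI, sometimes less. Yours could slip under 0.1 through the calculation alone, probably because the weight favours a middle band of sizes and discounts both tails. The conversion does little for agreement between the means, either. Do not offer that number as evidence of uniformity.

Here is what to send the reviewer.

1. Recover the number distribution from your tracks with iterative maximum likelihood. Initialise it as uniform, predict the histogram of mean squared displacements at each round, and finish when chi-squared against the observed histogram changes by less than 1%. Avoid track-by-track diameters, which usually add spurious width. Accept a lognormal, which usually comes out narrower, only if its likelihood is about as good.
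2. Leave the weighting alone and divide each bin by the total: pᵢ = Nᵢ/ΣNᵢ.
3. Check m = Σpᵢdᵢ against your 190 nm. Anything from a match to about a fifth lower is normal.
4. Check the relative variance, RV = Σpᵢ(dᵢ − m)²/m², against your 0.18. Roughly 0.13–0.23 would be unsurprising.
5. Present these for every preparation, state that NTA is weighted by number and DLS by intensity, and let RV and PDI jointly decide your wording.

Should the techniques differ by much more, test each with monodisperse beads and inspect the videos for aggregates. The tolerances are only rules of thumb for extruded PC vesicles at 90°, and even close agreement cannot show that either instrument has the width exactly right.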